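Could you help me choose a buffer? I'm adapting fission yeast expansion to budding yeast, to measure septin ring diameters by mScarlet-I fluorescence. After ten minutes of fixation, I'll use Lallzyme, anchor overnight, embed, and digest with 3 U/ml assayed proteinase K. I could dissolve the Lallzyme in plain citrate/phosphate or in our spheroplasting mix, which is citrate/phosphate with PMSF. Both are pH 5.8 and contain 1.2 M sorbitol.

Bursting of wall-less cells is what most people would ask about, but your buffers give equal osmotic support.

Where they differ is in whether an impure enzyme keeps its incidental activities. When a later reaction has been pared to the minimum, those extras can be what carries it to completion.

In fission yeast, Lallzyme's trace protease appears to share homogenization with this low dose of proteinase K, and adding PMSF gives stunted or uneven expansion. For budding yeast that is only a suspicion. If it holds, the spheroplasting mix would make your rings seem too narrow once you divided by the gel's expansion factor.

I would take the plain buffer and let that protease work. Borrow the fission yeast safeguards for the tag, which are no detergent before wall digestion and 0.05% fresh glutathione during gelation. To settle the matter in your species, split one fixed sample between the buffers and compare cell width and nuclear diameter before and after expansion. If the dependence carries over, the PMSF half should lag. Then titrate proteinase K on uninhibited cells, keeping the lowest dose that expands them uniformly.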